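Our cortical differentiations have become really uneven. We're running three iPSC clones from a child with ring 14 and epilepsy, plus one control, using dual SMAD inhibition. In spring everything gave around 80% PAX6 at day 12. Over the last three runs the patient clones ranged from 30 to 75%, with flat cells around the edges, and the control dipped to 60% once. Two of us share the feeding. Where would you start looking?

I'd start with the cells going in, especially density. Flat edges suggest neural crest or non-neural ectoderm from sparse plating, and the control's dip points to something shared. Use undifferentiated cultures, count them, and induce only when fully confluent.

Next come tired inhibitors and uneven feeding. Make fresh LDN193189 (100 nM) and SB431542 (10 µM), check for lot changes since spring, and agree on daily volumes and timing, including weekends.

The patient clones may also have drifted, since rings can be lost or rearranged. Check karyotypes and SNP arrays on each at its current passage. You need both, as a ring that looks intact may have lost segments, and ring loss with duplication of the normal 14 looks normal by karyotype.

To separate these, run the control and worst clone at two densities with old and fresh inhibitors, with one person feeding. If neither helps, thaw spring stocks.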